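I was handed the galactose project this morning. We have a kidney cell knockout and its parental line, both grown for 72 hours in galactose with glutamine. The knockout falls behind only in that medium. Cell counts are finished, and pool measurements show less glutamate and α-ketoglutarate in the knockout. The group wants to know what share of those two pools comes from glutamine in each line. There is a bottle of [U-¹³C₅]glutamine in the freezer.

My first thought is whether galactose culture makes this tracer a poor choice. It would if I were comparing serine synthesis. Little glutamine carbon reaches 3-phosphoglycerate, so everything downstream is faintly labeled. For that question I would spike labeled glucose into the existing medium and extract after 10–30 minutes.

But my targets are glutamate and α-ketoglutarate, one and two reactions away from glutamine. They should label strongly, and glutamine's contribution is the very thing I have been asked for. A glucose pulse would not measure it. The bottle we have is the right one.

I will run ordinary glutamine tracing in galactose medium, substituting the tracer at the usual concentration and using dialyzed serum to limit unlabeled glutamine. Both lines will get the same medium change, with at least three wells per time point. I will sample until enrichment levels off and correct for natural abundance. Then I will divide each metabolite's average carbon enrichment by that of intracellular glutamine and compare those shares between the lines.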